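## Strips report less penicillin resistance

Across a mix of rare, fastidious anaerobes and anaerobically grown *Capnocytophaga*, gradient strips miss about half of the penicillin resistance that agar dilution finds. Resistance can therefore look uncommon, and confidence intervals do not account for this bias. Your best bet is to treat a strip rate as a probable underestimate and retest the susceptible isolates.

The two methods are not strictly like for like, because suspension fluid and reading time can differ too. The cause of the gap is unknown. Hazy or slow growth may make strips read low, or agar dilution may read high if haze is scored as growth or the drug decays during incubation.

## Retest the susceptible isolates

Confirming only resistant isolates cannot reveal missed resistance. Agar dilution is the accepted reference and is workable for surveys, though too laborious for routine testing.

Prepare doubling dilutions spanning the breakpoint in Brucella agar with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K. Spot about 100,000 colony-forming units and include reference strains. Read after 48 hours anaerobically at 35 °C, extending to 96 hours if drug-free controls grow poorly. Apply the same breakpoint to both methods.

## Check before relying on strips

If you plan to use strips alone, run both methods from one suspension with the same reading time, including known resistant isolates. Acceptable strips give at least 90% agreement both in category and within one doubling dilution, and miss at most 3% of reference-resistant isolates.

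Divide misses by the resistant isolates, because dividing by all isolates understates the problem.

Without agar dilution, a nitrocefin beta-lactamase test is the first thing to try, although a negative result cannot exclude resistance.

## How far this holds

The gap applies to Liofilchem MTS/bioMérieux strips on supplemented Brucella blood agar at a 0.5 mg/L breakpoint. Its size varies by genus and may differ between laboratories, so never use it as a correction factor. Check before relying on other brands or media.

Expect a gap in *Capnocytophaga*, but little difference in *Prevotella*. Metronidazole, clindamycin and moxifloxacin strips disagree with agar in both directions. Carbapenem, ampicillin/sulbactam and tigecycline strips agree well in category on susceptible isolates, but check that they detect resistance.

## What to report

Label any unconfirmed strip rate as a probable underestimate. By default, retest strip-susceptible isolates by agar dilution and report the resulting resistance rate, naming the method, before calling penicillin resistance uncommon.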